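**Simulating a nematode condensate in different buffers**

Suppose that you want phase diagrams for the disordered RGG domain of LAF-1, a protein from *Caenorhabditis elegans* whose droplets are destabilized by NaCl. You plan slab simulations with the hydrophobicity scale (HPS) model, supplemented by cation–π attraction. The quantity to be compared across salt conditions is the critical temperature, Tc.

A protein's salt sensitivity need not survive coarse-graining. Full-length FUS dissolves at intermediate salt on the bench, yet its Tc in this model is statistically the same without the Coulomb term and barely moves with twice the term. Its low-salt reference therefore takes a fourfold Coulomb prefactor, which adds roughly 4% to Tc.

Whether other proteins behave this way is unsettled. Before scanning salt for LAF-1, compare replicate slabs at Coulomb weights of zero and one. Retain the usual weight if removal clearly lowers Tc. If the estimates agree, begin with a weight of four, leaving the screening length alone.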